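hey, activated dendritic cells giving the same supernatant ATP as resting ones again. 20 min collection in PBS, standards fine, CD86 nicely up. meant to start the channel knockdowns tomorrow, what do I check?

I'd check the PBS collection first. If it's calcium- and magnesium-free, it can open hemichannels and loosen cells in both groups, and the buffer change adds its own ATP burst, which could bury any difference. Switch to warm HEPES-buffered saline with calcium, magnesium and glucose, rest the cells for 30 to 60 minutes after washing, and spin samples gently so that stray cells don't reach the assay.

Next is breakdown. Dendritic cells carry CD39, so 20 minutes is plenty of time to lose extra ATP, and good standards won't reveal that. Sample earlier and try 100 µM ARL 67156. The third possibility is that activation raises channel expression without opening anything. CD86 confirms maturation, but release may need an acute trigger, or may have peaked soon after stimulation.

Your existing numbers offer a clue: both groups well above the blank suggests handling or damage, while both near it suggests breakdown or little release.

If you have cells today, compare resting and activated in PBS and the new buffer, with and without ARL, sampling at 2, 5 and 20 minutes. Spike spare wells of each with 100 nM ATP to see how fast it disappears, and check LDH for damage. For a trigger, give rested wells 5 mM pH-adjusted EGTA, alongside a matched buffer addition. Make standards in each buffer, and ensure there's enough magnesium for the luciferase.

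I'd hold the main knockdown experiment until you have a reproducible signal to reduce, though tomorrow is still fine for a small pilot checking knockdown efficiency. Take RNA from both groups to confirm your channels actually rise. If triggered release is solid but equal in both, activation may simply not change it, and you can test the knockdowns against that signal instead.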